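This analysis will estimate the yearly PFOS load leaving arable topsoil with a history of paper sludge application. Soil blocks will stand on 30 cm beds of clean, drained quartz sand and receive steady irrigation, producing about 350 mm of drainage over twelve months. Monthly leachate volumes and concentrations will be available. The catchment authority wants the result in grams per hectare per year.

The year's load will be (leachate PFOS + PFOS extracted from the bed) divided by lysimeter area. Thick, unsaturated sand stores PFOS and holds off the main breakthrough for months, so omitting it could greatly understate the load.

Beforehand, matched outlets with and without sand will receive equally dilute PFOS at the study's leachate strength and unsaturated flux. An extra lag that is large relative to 350 mm will prompt small tests of reduced or omitted beds, checking fines and moisture because success is uncertain. The authority will receive the load with bed storage included.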